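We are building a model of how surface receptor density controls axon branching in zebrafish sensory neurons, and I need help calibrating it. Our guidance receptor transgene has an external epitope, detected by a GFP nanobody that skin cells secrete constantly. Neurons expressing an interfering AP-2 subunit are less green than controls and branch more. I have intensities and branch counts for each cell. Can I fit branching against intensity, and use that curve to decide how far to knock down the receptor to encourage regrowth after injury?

That curve could have the wrong sign. Green reports receptor that has been exposed at some point, including receptor now in endosomes, where fluorescence can build up despite low pH and degradation. Your dim neurons could have extra surface receptor, in which case knockdown might reduce branching.

1. Most importantly, apportion the control signal. Sum punctate and diffuse green separately. Photobleach both pools of a directly tagged receptor, expecting lateral recovery in membrane and little in isolated vesicles. Surface clusters can be immobile too, so compare puncta with AP-2 and Rab7.
2. Work out what dimming can mean. At steady state, intensity is S(1 + kT), with S the surface signal, k the internalization rate constant and T the effective lifetime of internal fluorescence. If kT were 5, a complete block that doubled S would leave just a third of the original brightness. Because your perturbation probably changes k, one conversion factor cannot serve both groups.
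3. Put a red fluorophore on the cytoplasmic tail. Red alone suggests biosynthetic carriers, while red with green indicates present or former surface receptor. Confirm that removing the epitope removes the green.
4. Tabulate total green and puncta per micron separately. A fall in both points toward reduced uptake. Check red for weaker expression or somatic retention, and verify secretion from the skin.
5. Inhibit dynamin acutely, handle controls identically, and count puncta in each neuronal region. Their loss supports endocytic origin. If they remain, verify the inhibition and rely on the two colors, endosome markers and AP-2 perturbation, since some uptake can continue.
6. Examine distribution with a direct endogenous tag, because your transgene may mislocalize the receptor.

Then fit branching against a surface-selective measure, such as extracellular pHluorin, which may rise under the block. Evidence for the dimming effect comes from one receptor in one worm neuron type, so measure it in your fish. If your green proves mostly superficial, the existing intensities may be usable.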